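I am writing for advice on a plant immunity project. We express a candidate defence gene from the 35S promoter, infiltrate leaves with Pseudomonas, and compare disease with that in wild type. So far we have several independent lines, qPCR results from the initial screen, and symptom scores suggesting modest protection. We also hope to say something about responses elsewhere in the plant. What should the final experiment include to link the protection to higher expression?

Build it around one comparison: the level in infected transgenic leaves divided by the level in infected wild-type leaves, whenever you score disease. Your screen identified expressing lines, but cannot supply that number. Wild type may catch up in transcript by inducing its own copy, and 35S output can itself decrease, increase or remain unchanged within roughly a day. Findings conflict between groups without a known explanation, so test your construct.

Use wild type and at least two lines, with untreated starting samples and a mock for every harvest. Collect the very leaves you score, including a harvest at 14 to 20 hours if the experiment lasts a day. Process distant leaves separately, as they may behave differently.

Assay both RNA and protein with reagents that recognise the native and introduced products. Normalise to references that you have confirmed infection leaves unchanged, never to another 35S reporter. Also divide infected transgenic by mock transgenic values to learn how much expression is retained.

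In the paper, describe plants as overexpressing only for the tissues and times you confirmed.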